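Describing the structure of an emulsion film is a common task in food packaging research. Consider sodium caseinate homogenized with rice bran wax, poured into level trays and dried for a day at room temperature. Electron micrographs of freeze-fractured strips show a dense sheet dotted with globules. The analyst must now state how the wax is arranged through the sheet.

The customary practice is to see globules, find no boundary and declare the wax dispersed. This favors one answer, because fracture SEM chiefly displays texture, and neighboring waxy and proteinaceous regions can appear seamless.

The deciding observation is a lipid-stained cross-section. Prepare films in the normal way from wax tinted with Sudan III, and examine sections by differential interference contrast microscopy at approximately 200× alongside a lipid-free blank. Inspect both boundaries, since the tray side may carry the heavier band even when the emulsion creams upward.

Next, survey several fields of each surface by SEM at 1000–2500× for porous crusts or irregular coatings. Creaming in emulsion held for the same time and temperature is a warning, while contact angle, gloss and permeability provide indirect support.

A film with stained bands and internal globules is partly stratified. A dispersed film has stain across its thickness and surfaces consistent with that pattern. How often layers escape detection is poorly established, and rapid drying, fine droplets or emulsifiers may prevent them, so test each formulation.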